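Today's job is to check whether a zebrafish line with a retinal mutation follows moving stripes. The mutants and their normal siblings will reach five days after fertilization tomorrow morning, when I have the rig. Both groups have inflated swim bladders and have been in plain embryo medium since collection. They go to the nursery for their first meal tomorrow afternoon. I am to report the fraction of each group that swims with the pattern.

Most people would take the larvae straight from the incubator and run the standard test. Is there any reason for me to do otherwise?

The complication I know of comes from feeding Xenopus tadpoles. When satiated, they often stay still, so their direction cannot be scored and good eyes can look bad. That is why they go without food for about 24 hours before a pattern test. But my larvae will not have had a first meal yet. They have been living on yolk, so there is no feed to skip and no leftover food to remove. Nor would I assume that a tadpole schedule suits fish.

I will therefore go ahead with our usual zebrafish protocol. I will test both groups under the same lighting and temperature, run the stripes in each direction, and average the two following fractions. As always, I will note how many larvae stay still and compare the mutants with their siblings. Their first feed can take place on time.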